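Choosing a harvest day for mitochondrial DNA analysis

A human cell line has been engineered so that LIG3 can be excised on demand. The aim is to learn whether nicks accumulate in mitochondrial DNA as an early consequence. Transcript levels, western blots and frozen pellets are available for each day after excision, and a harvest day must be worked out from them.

Harvest when whole-cell extracts stop joining linearized plasmid and before apoptosis climbs, even if the band persists. The reasoning starts with the blot, which counts anything the antibody binds, active or not. Joining requires working enzyme and sums contributions from three ligases. In DT40 extracts, LIG1 and LIG4 contribute little despite their cellular repair roles. Therefore products/(products + substrate), calibrated against diluted control extract, estimates functional LIG3. In DT40 it nears zero by days 2 to 3, long before the blot does. Reports are inconsistent across laboratories, so check your human line's timing, and confirm specificity using extracts lacking each ligase.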